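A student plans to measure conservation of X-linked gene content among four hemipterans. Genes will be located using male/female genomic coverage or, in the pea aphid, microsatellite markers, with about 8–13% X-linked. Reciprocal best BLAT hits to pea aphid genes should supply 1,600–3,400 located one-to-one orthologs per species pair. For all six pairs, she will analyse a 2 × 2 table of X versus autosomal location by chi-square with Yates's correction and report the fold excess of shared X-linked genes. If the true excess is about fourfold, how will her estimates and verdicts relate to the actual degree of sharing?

Under independence, the expected number of orthologs that are X-linked in both species is the total multiplied by the two X-linked fractions. In the least favourable case, 1,600 orthologs with 8% on each X give about 10 expected, so a fourfold excess means about 41 observed. With 3,400 orthologs and 13%, the figures are about 57 and 230.

Yates's correction makes the test conservative, which could matter for a borderline result. It subtracts only 0.5 from each absolute difference between observed and expected counts, however, and the smallest difference here is about 31. Chi-square in that case falls from roughly 109 to 105, against a 5% critical value of 3.84, or about 7 after allowing for six comparisons. It cannot plausibly change a verdict. Nor does it enter the fold excess, which is calculated directly from observed and expected counts.

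Sampling uncertainty in the fold excess will be roughly 25% either way for the smallest table and 10% for the largest, at 95% confidence. Occasional errors in location or orthology would dilute the association slightly, but would not erase one this strong.

Her estimates should therefore lie near the true fourfold excess, mostly between about three and five, and all six tests should be overwhelmingly significant. She will correctly conclude that these species share far more X-linked genes than chance predicts.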